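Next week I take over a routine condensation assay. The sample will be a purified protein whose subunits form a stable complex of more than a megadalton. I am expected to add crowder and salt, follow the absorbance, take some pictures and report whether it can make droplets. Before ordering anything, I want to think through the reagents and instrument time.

I need a way to take the complex apart. Synechocystis IM30 shows why: the assembled protein aggregates in 10% PEG and 100 mM NaCl, while the disassembled protein forms droplets. Clumps from my complex would leave the question open.

Urea therefore goes on the order. If the protein makes droplets as purified, I will leave it out. If it clumps, my next tube holds 32 µM protein, 20 mM HEPES (pH 7.6), 100 mM NaCl, 10% (w/v) PEG 8000 and 3 M urea, counting whatever urea arrives with the protein.

These are IM30's conditions, and mine may differ. I should book light scattering and circular dichroism to examine size and folding with PEG and salt omitted. Surviving oligomers or an unfolded core would mean titrating to the minimum urea that dissociates the complex and preserves the fold.

Absorbance at 350 nm, read at five minutes, cannot distinguish clumps from droplets. Differential interference contrast at fifteen minutes can. I will reserve the microscope and request an assembly-defective mutant now, for an independent test without urea.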